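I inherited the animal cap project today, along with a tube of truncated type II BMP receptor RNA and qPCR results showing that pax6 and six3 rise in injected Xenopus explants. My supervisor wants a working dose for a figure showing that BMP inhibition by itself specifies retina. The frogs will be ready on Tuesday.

Most people would inject more until the markers plateau. But Activin/Nodal signaling can collapse before BMP signaling does, and I would miscredit the extra retina. I'll halve repeatedly from 500 pg per cell and compare phospho-Smad1/5/8 and phospho-Smad2, corrected for loading, with controls. I want the best BMP suppression that spares Smad2. There may be none, which would mean changing reagents. Since other groups' experiences differ, I'll verify this in three clutches. Outside frog caps, I'd try retinal induction with and without Activin/Nodal blockade, because keeping both pathways off can repress eye-field genes in adherent human embryonic stem cells.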